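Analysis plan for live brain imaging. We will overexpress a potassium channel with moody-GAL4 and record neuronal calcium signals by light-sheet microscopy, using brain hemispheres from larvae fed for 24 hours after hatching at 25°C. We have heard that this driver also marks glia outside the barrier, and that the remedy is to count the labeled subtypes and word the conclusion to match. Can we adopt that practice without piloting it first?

Yes. At this age, moody-GAL4 labels most subperineurial glia and almost half of neuropil glia, so the channel probably reaches both, whichever microscope records the outcome. We will cross the driver to a nuclear reporter, rear the larvae identically and stain for Repo. In about ten hemispheres, we will assign every glial nucleus a subtype by anatomy before scoring its reporter signal. This identifies the candidate cells without singling out the responsible ones. Any change in calcium signals will be attributed to the substantially labeled populations as a group, with each one named.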